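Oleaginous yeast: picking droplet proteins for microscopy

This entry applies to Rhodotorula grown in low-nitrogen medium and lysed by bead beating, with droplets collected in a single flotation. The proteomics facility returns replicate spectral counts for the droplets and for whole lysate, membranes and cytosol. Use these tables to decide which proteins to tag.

Let high abundance alone qualify a protein for tagging.

1. Confirm intact droplets by staining and check that a known coat protein is plentiful. Its enrichment should set no cutoff and fail no batch, because real coat proteins can be unenriched in crude fractions.
2. Rank reproducible proteins by their mean share of length-corrected counts, since longer proteins yield more spectra.
3. Skip obvious contaminants and tag from the top, including a few unenriched proteins. Induction and hydrophobic anchors are too unreliable to override rank.
4. Verify with a neutral lipid dye, because this advice rests on limited algal evidence.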